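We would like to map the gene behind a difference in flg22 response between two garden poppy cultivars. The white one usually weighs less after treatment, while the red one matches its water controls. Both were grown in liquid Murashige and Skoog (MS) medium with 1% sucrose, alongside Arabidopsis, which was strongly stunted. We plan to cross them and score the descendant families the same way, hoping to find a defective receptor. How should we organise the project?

First establish that the parents differ in the trait you intend to map. Your medium contains enough sucrose to mask flg22 growth inhibition in poppy, and the masking can be uneven between cultivars. You could spend generations pursuing a receptor defect in a red parent that responds normally. The stunted Arabidopsis offers no protection against this, because it responds despite sucrose.

1. Germinate both parents on solid MS, with or without sugar, for two to five days.
2. Assign each parent to four groups of at least eight seedlings: water and 5 µM flg22 without sucrose, and the same pair with 1% sucrose.
3. Use 24-well plates containing 500 µL per well of liquid MS with vitamins, pH 5.7. Match MS strength throughout and leave all wells unrefreshed.
4. Weigh after five to seven days under 16-hour days at 23–25 °C, and repeat with an independent sowing.
5. Within each parent, medium, and sowing, compute percent inhibition as 100 × (1 − mean treated weight / mean mock weight). A responsive poppy should show roughly 25% without sucrose.

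The sugar effect has been examined in little poppy material, so let your own parents decide the next move.

If both are similarly inhibited without sucrose, report the original contrast as medium-dependent and drop the defective-receptor explanation. A cross scored in the old medium would address why growth responses differ when sugar is supplied.

If the red parent remains unaffected and its controls are healthy, measure its reactive oxygen burst with luminol on leaf discs, since whole seedlings can give a false negative. A burst would show that it perceives flg22.

Commit to mapping once you have a repeatable parental difference, and score the families in the medium you have validated.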